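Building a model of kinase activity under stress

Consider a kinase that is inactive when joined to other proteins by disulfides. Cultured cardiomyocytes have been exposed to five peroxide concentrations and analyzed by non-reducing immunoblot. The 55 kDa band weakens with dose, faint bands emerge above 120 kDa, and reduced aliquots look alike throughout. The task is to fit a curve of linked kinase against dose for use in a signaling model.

A curve fitted to the fading 55 kDa band could greatly exaggerate linkage. Oxidized monomer can escape antibody recognition, so most of the kinase may still occupy that position. Reducing an aliquot both restores recognition and dismantles complexes, and cannot distinguish the two.

Obtain the model's inputs from diagonal gels, in which separation precedes reduction. Block thiols with N-ethylmaleimide before lysis and run each dose without reductant. Excise the lanes, incubate them in 500 mM DTT at 65 °C for 15 minutes, and lay each across a second gel. Run under reducing buffer and blot, adjusting DTT until recovery plateaus.

Protein that traveled as monomer forms a spot on the diagonal, D. Protein freed from complexes forms spots at the same height, totaling C. Fit C/(C + D) against dose, using unsaturated signals.

Allow generous uncertainty, since large complexes may enter gels poorly, and do not assume that unlinked kinase is active. Evidence for masking comes from one protein, so first check at the highest dose whether monomer loss exceeds the measured complex fraction.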